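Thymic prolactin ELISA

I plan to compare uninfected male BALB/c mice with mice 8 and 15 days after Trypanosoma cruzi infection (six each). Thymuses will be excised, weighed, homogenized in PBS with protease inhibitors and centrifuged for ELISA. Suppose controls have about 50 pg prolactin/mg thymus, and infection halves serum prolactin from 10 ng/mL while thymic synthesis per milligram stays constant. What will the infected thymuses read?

Your homogenate will contain prolactin from the circulation as well as any made locally, so the first thing to check is how much an unperfused thymus carries over. Serum at 10 ng/mL contains 10 pg/µL. If trapped plasma occupies roughly 2–5% of the tissue, it contributes only 0.2–0.5 pg/mg. Even allowing a generous 20% for plasma and interstitial fluid together, all at the serum concentration, gives just 2 pg/mg out of your 50. Halving that removes about 1 pg/mg. The tissue is five times as concentrated as serum, so carried-over fluid cannot dominate the reading.

Receptor binding could retain some additional pituitary prolactin. However, 50 pg/mg amounts to roughly a thousand molecules per cell, while thymocytes carry relatively few prolactin receptors and these would be only partly occupied at about 0.4 nM hormone. Uptake might add a little to the decline, but it is unlikely to account for most of the pool.

The other consideration is that T. cruzi causes marked thymic atrophy, particularly by day 15. Losing thymocytes could enrich the remaining tissue for prolactin-producing stromal cells, but your assumption of constant synthesis per milligram already covers that. Provided you scale the buffer volume to tissue weight, so that small glands stay within the assay's range, shrinkage will affect the amount per organ without materially changing the amount per milligram.

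You should expect the infected thymuses to read close to 50 pg/mg at both 8 and 15 days, perhaps around 49, assuming local retention and turnover remain similar. That difference would be undetectable with six mice per group. Report gland weights as well, because total prolactin per thymus will fall roughly in proportion to the mass lost.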